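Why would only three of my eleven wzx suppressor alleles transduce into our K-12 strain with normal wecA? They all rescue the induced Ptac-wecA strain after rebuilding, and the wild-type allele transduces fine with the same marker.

My best bet is that the other eight can't cope with native WecA flux or timing. Induced Ptac-wecA needn't match native expression, and a weak or altered-specificity Wzx can leave undecaprenyl phosphate trapped in intermediates, killing the transductants. Rebuilding only confirms rescue in the Ptac strain, where the alleles may barely suffice. Even nearly normal polymer output there with wild-type Wzx wouldn't show that a weak variant faces the same load in both strains.

Ptac is strong, though, so lower flux isn't a given. Rescue may instead depend on something else in the Ptac strain, or on high WecA itself. The wild-type control makes a marker problem unlikely, though individual lysates could be poor.

- Transduce the Ptac strain, with inducer, and your K-12 side by side with the same lysates. Failure in both means remaking the lysate.
- Sequence wzx in 10 to 20 transductants. Recovering only wild-type sequence despite tight linkage suggests selection against the allele.
- Include an isogenic wecA deletion recipient and one carrying wild-type wzx on a plasmid. Success in both points to toxic intermediates from inadequate flipping.

If this is wzxE, it lies close enough to wecA to cotransduce frequently. Check that your three successes haven't brought Ptac-wecA along, and genotype wecA in the test crosses too.

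For a direct test, introduce all eleven alleles into your K-12 under cover of a repressible wild-type copy, which avoids selecting further suppressors, then shut it off and follow viability and colony size. For those that pass, remove the cover to exclude leaky expression and confirm that polymer is still made. An IPTG titration of the rebuilt strains will also show which WecA levels each allele tolerates.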